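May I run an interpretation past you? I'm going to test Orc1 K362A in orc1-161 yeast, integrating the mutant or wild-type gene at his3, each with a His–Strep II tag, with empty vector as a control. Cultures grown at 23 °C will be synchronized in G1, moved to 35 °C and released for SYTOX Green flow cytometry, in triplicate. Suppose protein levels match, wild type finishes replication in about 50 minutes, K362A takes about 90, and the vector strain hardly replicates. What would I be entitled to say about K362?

The system works because the orc1-161 protein fails at 35 °C, leaving the cells dependent on whatever you've integrated at his3. ORC is needed to load MCM helicases in G1, and SYTOX Green then reports how quickly the DNA content doubles after release. Your vector strain hardly replicates, so the shift has evidently left very little usable licensing or endogenous Orc1 activity. The replication in the other two strains must come largely from the added gene.

I do wonder for a moment about the tag, since adding residues to a subunit of a large complex can compromise it. But both versions carry the same tag, at the same locus and at matching protein levels, so any general cost is shared. To mislead you, it would have to hurt the mutant selectively, and there's little reason to suspect that when tagged wild type finishes in about 50 minutes, a healthy time after G1 release. The tag doesn't account for an extra 40 minutes.

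That leaves the substitution. K362A clearly does much better than vector, so the protein retains function. It also takes nearly twice as long as wild type, and the matching levels mean that this isn't simply a shortage of protein.

So, assuming the triplicates agree, you're entitled to say that K362 is needed for full Orc1 function and timely DNA replication, and that K362A is a partial loss-of-function allele under these conditions. Fewer licensed origins would be a natural explanation, though bulk DNA content doesn't identify the affected step, and 90 versus 50 minutes isn't a measure of fork speed. I'd write: “Orc1 K362A only partially complements orc1-161 at 35 °C, delaying completion of replication by about 40 minutes relative to wild type despite comparable protein levels.”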